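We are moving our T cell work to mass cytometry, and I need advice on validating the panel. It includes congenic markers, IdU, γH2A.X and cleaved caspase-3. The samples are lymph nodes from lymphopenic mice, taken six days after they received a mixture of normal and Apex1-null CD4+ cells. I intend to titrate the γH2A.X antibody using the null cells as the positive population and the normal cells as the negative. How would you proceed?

Your proposed negative cells are proliferating, which should make them strongly γH2A.X-positive. Metal tags report the same replication and repair signaling as fluorophores, so expect the Apex1-null cells, with less cycling and incision, to read lower despite carrying more lesions.

Titrate on activated versus naive wild-type cells instead. Then compare genotypes within each mouse, overall and among IdU-positive events. Look for increased cleaved caspase-3 in the nulls, and sort a separate aliquot for an aldehyde-reactive probe assay of abasic sites. Pilot this first, since laboratories do not all agree on the direction.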